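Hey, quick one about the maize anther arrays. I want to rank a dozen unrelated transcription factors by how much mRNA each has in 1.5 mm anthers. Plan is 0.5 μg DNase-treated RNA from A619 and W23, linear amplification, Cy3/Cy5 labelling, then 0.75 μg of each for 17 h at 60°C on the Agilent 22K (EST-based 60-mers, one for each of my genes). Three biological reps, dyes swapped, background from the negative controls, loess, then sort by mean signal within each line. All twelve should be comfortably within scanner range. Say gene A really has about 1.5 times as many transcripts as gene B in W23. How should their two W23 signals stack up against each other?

I start from what two-colour arrays were built for, which is comparing the same transcript between two samples. Both samples meet the same probe, so its binding efficiency largely cancels. An A619 to W23 ratio benefits from that, barring sequence mismatches between the lines. Ranking unrelated genes requires something more, namely that different probes give equal signal per transcript.

These twelve have no reason to do so. Each 60-mer has its own GC content, folding and cross-hybridization. Amplification favours 3′ ends, and EST-derived probes sit at varying distances from those ends, while an EST from another inbred may mismatch W23. I would roughly expect severalfold differences in response, sometimes tenfold or more. A bias of only 1.5-fold in B's favour erases the real difference.

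Would the processing rescue it? Dye swaps and loess address dye bias, background subtraction removes a baseline, and staying within scanner range avoids saturation. None calibrates one probe against another, so the replicates would faithfully repeat the same error.

I therefore can't predict the order from that 1.5-fold difference. A is only modestly more likely to be brighter, and B could easily beat it severalfold. To rank the twelve, I would use RT-digital PCR or RT-qPCR calibrated with quantified RNA standards for each gene.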